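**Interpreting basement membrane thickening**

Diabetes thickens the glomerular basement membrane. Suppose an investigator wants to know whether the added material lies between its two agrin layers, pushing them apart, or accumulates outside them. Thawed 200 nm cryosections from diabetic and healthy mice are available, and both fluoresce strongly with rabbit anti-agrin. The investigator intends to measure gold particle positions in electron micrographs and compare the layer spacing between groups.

Spacing can be measured only when enough particles define each layer. A gold-conjugated secondary may leave this membrane almost bare, however well it fluoresces, most likely because the conjugate is too bulky to move freely through the matrix. Peaks fitted to such scattered counts are unreliable.

The experiment should therefore include an unconjugated bridging antibody. Sections blocked in 2% IgG-free BSA receive the primary overnight at 4°C. They then receive plain goat anti-rabbit IgG, initially for two to three hours at the concentration used for fluorescence. Finally, 12 nm gold anti-goat IgG is applied at about 1:15 for two hours. PBS washes follow every incubation, and glutaraldehyde fixes the completed label.

Particle distances from the endothelial edge are then plotted and the peak separations compared. The extra antibody adds up to about 10–15 nm of linkage, so positions only 10–20 nm apart cannot be reliably distinguished. Support for bridging is qualitative, and it should be checked against two-layer labeling, omission controls and, ideally, super-resolution fluorescence.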